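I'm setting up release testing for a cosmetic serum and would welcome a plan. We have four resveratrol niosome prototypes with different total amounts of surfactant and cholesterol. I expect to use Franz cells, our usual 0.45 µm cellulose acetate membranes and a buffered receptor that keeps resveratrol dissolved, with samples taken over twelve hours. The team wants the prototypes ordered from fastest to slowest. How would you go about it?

Membranes that pass a dissolved drug equally fast can still put its vesicle formulations in different orders. This is established for ethanolic quercetin vesicles, where nylon makes a lipid-rich preparation about three times slower than PTFE does. Whether your niosomes are affected is open, and quick passage of resveratrol solution won't settle it.

1. Pair your cellulose acetate with another 0.45 µm material, such as hydrophilic PTFE, and wet both completely.

2. Put all four prototypes and a solution on both, in replicate. This is the crucial step, particularly for the prototype with the most lipid, since one prototype cannot vouch for another.

3. Record rate and lag, and check the receptor for vesicle lipid.

4. Snip each used membrane into 1 mL of ethanol, sonicate for 15 minutes and assay the retained resveratrol. Avoid nylon filters.

Disagreement beyond replicate scatter signals interference, though it won't tell you why. In that event, use the material with low retention and shorter lags, as long as it keeps lipid out of the receptor. Should neither be acceptable, bring in another. If both agree and retain little, rank on your cellulose acetate.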